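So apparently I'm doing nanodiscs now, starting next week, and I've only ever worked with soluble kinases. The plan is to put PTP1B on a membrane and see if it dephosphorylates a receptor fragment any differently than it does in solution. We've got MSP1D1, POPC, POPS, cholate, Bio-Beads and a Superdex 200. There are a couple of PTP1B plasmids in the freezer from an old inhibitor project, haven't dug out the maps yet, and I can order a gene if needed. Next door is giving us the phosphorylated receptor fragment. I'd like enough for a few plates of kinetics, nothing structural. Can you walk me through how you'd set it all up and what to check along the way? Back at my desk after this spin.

Check those maps first. Inhibitor projects usually use residues 1 to 298 or 1 to 321, which lack the membrane anchor. You want full-length PTP1B (435 residues), so order it now if necessary, with a cleavable N-terminal tag. Keep the short version as a control.

1. Express in E. coli overnight at 18 °C. Extract membranes with 1% DDM and purify in 0.03%, working quickly with protease inhibitors because the tail clips easily. Confirm intact mass.
2. Dry 80:20 POPC:POPS and dissolve in cholate. Mix PTP1B, MSP1D1 and lipid at about 0.1:1:60, with 20 mM final cholate, in 20 mM HEPES pH 7.4, 150 mM NaCl and 1 mM TCEP.
3. After an hour on ice, add 0.5 to 0.8 g damp Bio-Beads per mL and rotate overnight at 4 °C. Make empty discs alongside.
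4. Capture loaded discs through the PTP1B tag (remove MSP's His tag beforehand), then run the Superdex 200. Both proteins should coelute around 12 to 13 mL on a 10/300.
5. Check activity with pNPP, then measure fragment dephosphorylation with malachite green, keeping buffers phosphate-free. Compare discs against soluble enzyme with and without empty discs. At nanomolar enzyme, 50 µg is plenty.

Ask next door whether the fragment has a transmembrane segment. If so, it needs reconstituting too, and liposomes suit multiple turnovers better.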